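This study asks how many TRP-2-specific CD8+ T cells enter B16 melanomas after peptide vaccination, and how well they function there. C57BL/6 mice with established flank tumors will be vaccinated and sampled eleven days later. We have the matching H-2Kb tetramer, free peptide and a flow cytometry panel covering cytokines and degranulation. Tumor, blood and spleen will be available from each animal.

A T cell can fail to bind detectable tetramer yet still make IFN-γ after hours of abundant peptide. Among recently primed, self-reactive tumor cells, staining losses can exceed cytokine losses. We will therefore not report IFN-γ producers as a fraction of tetramer binders, which could make impaired cells appear healthy.

1. We will draw blood, perfuse, and collect tumor and spleen, dividing every sample between the assays.
2. One portion will receive tetramer without stimulation. The other will receive about 1 µg/mL peptide for five hours, with CD107a antibody from the start and brefeldin A after one hour. Gates will retain CD3-low and CD8-low events, since responders downregulate both markers.
3. Background-subtracted percentages of CD8+ cells will be plotted together for each mouse. Relative detection equals tetramer-positive percentage divided by IFN-γ-positive percentage. A tumor value under one, with blood near one, will suggest local tetramer undercounting. Its inverse is not a functional fraction.
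4. We will test tenfold peptide dilutions, confirm a plateau, and divide each response by that sample's top-dose response. Lower normalized tumor responses at intermediate doses will indicate reduced functional avidity.
5. Because weak producers still score positive, we will compare IFN-γ intensity, TNF-α coproduction and CD107a within IFN-γ-positive cells across tissues. Spleen is included because blood cells may also be impaired. These readouts and the titration will determine our conclusion about function.
6. Spleen processed like tumor will reveal dissociation artifacts. We will also measure surface T cell receptor on unstimulated cells, since the assay gap cannot separate low density from low affinity.

Support for the expected direction is limited to one antigen, model and time point, and the mechanism is inferred. High-affinity receptors or prolonged exhaustion may reverse it. We will estimate the gap in our own mice, apply no correction factor, and call neither count the true total.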